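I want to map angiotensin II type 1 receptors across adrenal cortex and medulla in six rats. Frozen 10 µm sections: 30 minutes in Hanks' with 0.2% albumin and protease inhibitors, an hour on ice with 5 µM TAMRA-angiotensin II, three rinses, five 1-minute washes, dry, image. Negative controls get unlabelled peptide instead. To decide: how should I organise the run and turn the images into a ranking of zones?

Let's follow the peptide from the incubation drop to the image. Cold and protease inhibitors should keep most of it intact, but once in the section it can bind both type 1 and type 2 receptors, because angiotensin II has high affinity for each. That matters in rat adrenal, where the medulla carries mostly type 2 and the glomerulosa carries abundant type 1 along with some type 2. The wrong receptor could therefore supply most of the medullary signal and change our ranking.

We are also applying 5 µM, roughly a thousand times the native peptide's dissociation constant. Even if TAMRA weakens binding, we have ample opportunity to load low-affinity sites and the lipid-rich cortex. Washing removes free peptide, but whatever remains dries in place and counts as signal. Our control with unlabelled peptide alone contains no dye, so it measures autofluorescence and reveals neither problem.

As written, we would be ranking total retained fluorescence, probably making the medulla look too rich in type 1 receptors. We should instead give adjacent sections from each rat labelled peptide alone, labelled peptide with the type 2 blocker PD123319, that mixture plus losartan, and labelled peptide with about a hundredfold excess of unlabelled angiotensin II. We keep a dye-free section too. First we titrate the probe down towards tens of nanomolar, where roughly 1 to 10 µM blockers can compete selectively, and confirm that displaceable signal survives the washes.

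We then process each rat's full set together, image at fixed, unsaturated settings, and outline zones from morphology. For each zone, we subtract mean intensity with both blockers from mean intensity with PD123319 alone, and rank those differences across the six rats. We should expect glomerulosa clearly first, with fasciculata, reticularis and medulla much lower, and leave those unranked if their differences are within background.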